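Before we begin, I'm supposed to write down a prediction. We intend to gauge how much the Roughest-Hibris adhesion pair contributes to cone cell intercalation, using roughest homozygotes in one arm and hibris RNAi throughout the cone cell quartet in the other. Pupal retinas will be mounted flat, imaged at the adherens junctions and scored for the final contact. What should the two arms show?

Although they look independent, these arms have something in common: each treats all the intercalating cells alike. A junction's fate is probably set by its strength against its competitors, and lowering adhesion all round can leave that comparison much as it was.

My prediction is therefore near-normal intercalation in both. The agreement would be tempting, since two genes and two methods would seem to say that the pair contributes nothing. In fact either protein disrupts the exchange when missing from certain cells only. Which cells is something I couldn't deduce from balance alone. For Roughest, they are the two primary pigment cells or the polar and equatorial cone cells. For Hibris, the anterior and posterior cone cells are sensitive.

To see an influence that works through unequal neighbors, I'll propose small, marked clones with the same allele and hairpin. We should genotype the quartet and its surrounding cells, then tabulate failures for each position, keeping singly and doubly affected pairs apart. I expect those sensitive classes to exceed both the wild-type clusters beside them and our two original arms.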